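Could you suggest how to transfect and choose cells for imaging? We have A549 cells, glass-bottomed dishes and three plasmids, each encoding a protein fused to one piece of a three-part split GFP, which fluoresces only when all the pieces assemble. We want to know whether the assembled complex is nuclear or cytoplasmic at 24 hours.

Your experiment needs several separately delivered parts to meet in one cell, and such delivery usually leaves some cells incomplete. After three-plasmid lipofection of A549 cells, only about half of the expressers show everything. That distorts results when incomplete cells are scored as complete, as happens if one plasmid's marker selects them for an average.

You will probably have plenty of incomplete cells too, but they cannot fluoresce. You are asking only where the complex sits, so they cost you some searching and cannot shift the answer.

Premix the plasmids equally and lipofect as usual, without additional reporters. At 24 hours, add a nuclear stain and score the signal's location in healthy green cells.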